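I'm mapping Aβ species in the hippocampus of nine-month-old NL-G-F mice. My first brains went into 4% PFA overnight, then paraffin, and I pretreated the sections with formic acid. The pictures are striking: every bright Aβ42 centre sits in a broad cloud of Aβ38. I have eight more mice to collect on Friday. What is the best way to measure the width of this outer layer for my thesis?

Ordinarily you would draw radial intensity profiles, but those might only measure your preparation. PFA followed by formic acid can smear Aβ38 in these mice while Aβ42 barely changes, producing just this picture. Human plaques withstand similar treatment, so the protocol looks deceptively safe.

On Friday, perfuse with saline and immediately immerse the brains for a day in Bouin's fluid, which yields solid plaques. It contains saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry, as it becomes explosive. For three mice, put one hemisphere in PFA instead.

Embed everything alike, cut at 6 µm, dewax and apply 98% formic acid for four minutes. Double-label Aβ38 and Aβ42, and stain neighbouring sections for N-terminal Aβ. Check cores with thioflavin S on acid-free sections.

The size of the effect is not established, so compare your hemispheres at matched exposure. If the cloud tightens with Bouin's, it depends on fixation. Take your widths from the Bouin's tissue, and describe the original clouds as possibly artefactual.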